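A binding assay counts reachable sites, so covering a molecule can imitate losing it.

An HIV envelope protein may be abundant on cells yet scarcely stain with antibodies against its receptor-binding site, because one of its own sugar chains blocks the approach. Antibodies against other regions show that it is there.

The immune receptor Siglec-1 grips sugars on its own cell, which hinders one commonly used antibody. Clipping off those sugars brightens that stain, while a second antibody changes little. In both examples, access can be misread as amount.

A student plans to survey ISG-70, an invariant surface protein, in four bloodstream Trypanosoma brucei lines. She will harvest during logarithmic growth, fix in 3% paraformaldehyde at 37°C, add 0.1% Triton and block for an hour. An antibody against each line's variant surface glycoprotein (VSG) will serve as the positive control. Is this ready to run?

She is relying on one probe for a target under a dense covering. If it is kept out, every line will appear deficient, whatever it contains.

| Part | Envelope | Siglec-1 | Her cells |
|---|---|---|---|
| Hidden site | Receptor-binding site | One antibody's site | ISG-70 |
| Cover | Attached sugar | Nearby sugars | Probably cross-linked VSG |
| False reading | Poor expression | Too few receptors | No protein |

The match has a limit. Those cases call for another antibody or removal of the cover, whereas she can gain access by changing how she fixes her cells. ISG-70 becomes undetectable after fixation at 37°C, even with Triton, but stains clearly after fixation at 0°C. VSG stains either way and gives no warning.

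She should therefore cool the cells before any fixative touches them, using five volumes of ice-cold PBS with 10 mM glucose and 40 mM sucrose. After pelleting and washing at 4°C, she should resuspend them cold, add an equal volume of ice-cold 6% paraformaldehyde, and hold at 0°C for 10 minutes.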